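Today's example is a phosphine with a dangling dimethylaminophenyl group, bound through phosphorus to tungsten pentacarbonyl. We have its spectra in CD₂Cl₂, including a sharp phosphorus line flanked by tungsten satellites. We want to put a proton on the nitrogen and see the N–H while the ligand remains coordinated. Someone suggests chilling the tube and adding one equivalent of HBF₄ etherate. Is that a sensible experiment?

The metal here is substitutionally inert tungsten, with no halide attached. Remember when the acid's anion becomes critical: on labile silver chloride, triflic acid can precipitate AgCl and protonate the released phosphine, so we turn to cold HCl to keep silver bound. Our complex has neither that easily broken bond nor an insoluble chloride waiting to form. Go ahead with the HBF₄. Record the cold spectra, find the new N–H and the downfield N-methyl signal, and confirm coordination from the tungsten satellites as you normally would.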